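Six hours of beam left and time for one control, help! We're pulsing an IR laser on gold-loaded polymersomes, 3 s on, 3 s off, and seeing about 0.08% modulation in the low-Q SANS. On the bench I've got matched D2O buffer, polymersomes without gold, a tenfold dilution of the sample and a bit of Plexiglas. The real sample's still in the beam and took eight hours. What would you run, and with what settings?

Run the polymersomes without gold, at matching concentration and path length. They scatter like your sample, so they test both electronic pickup and laser effects that don't need gold. The buffer, dilution and Plexiglas give too few low-Q counts to exclude 0.08%.

Keep everything identical: laser power and alignment, 3 s on and 3 s off, trigger, framing, temperature, beamstop and instrument configuration. Some wire detectors have their own frame-locked modulation near your signal's size, which beamstop leakage can spread into low Q. Check that the count rate matches, then use all the remaining time, saving 15 minute files. Your errors will be only about 15 to 20% larger than before.

Compare pooled on and off counts over the same Q band, normalized by monitor rather than a beam spot. A flat result, with errors around 0.02% or better, supports a gold-dependent effect, though that could include bulk heating. If the control modulates, subtract its time-dependent part from the sample's and credit the gold only with what remains.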